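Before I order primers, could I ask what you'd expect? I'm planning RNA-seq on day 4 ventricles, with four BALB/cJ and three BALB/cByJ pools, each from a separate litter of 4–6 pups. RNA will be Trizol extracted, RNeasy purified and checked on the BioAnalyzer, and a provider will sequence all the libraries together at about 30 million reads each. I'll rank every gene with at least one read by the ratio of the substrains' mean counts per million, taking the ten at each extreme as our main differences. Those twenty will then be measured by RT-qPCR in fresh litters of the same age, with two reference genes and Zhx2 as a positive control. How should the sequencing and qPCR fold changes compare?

If I follow a transcript from ventricle to read, my first question is whether extraction or library preparation could favour one substrain. With identical purification, checked RNA and shared sequencing, most losses should affect both alike. I wouldn't expect them to create large differences in well-expressed genes.

A rare transcript fares differently, because it may yield two reads in one library and none in the next purely by chance. At 30 million reads, one read is about 0.03 counts per million, and your threshold admits thousands of genes near that floor. When I take the ratio, any gene with a stray read in one substrain and none in the other becomes zero or infinite. I would roughly expect hundreds of these, far more than your twenty places, and they would outrank a real, well-measured fivefold difference. Dropping the zeros would still favour tiny denominators. Since these substrains are closely related, there should be few large, real differences to compete with that noise.

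Fresh litters won't repeat the same sampling accidents, and many of the chosen transcripts will amplify late or not at all. A true on/off gene could make the list, but the ratio alone can't distinguish it from a single stray read. Zhx2 should be lower in BALB/cJ, yet its residual expression could keep it out of your twenty, and confirming it wouldn't validate the ranking.

So I expect the qPCR fold changes to be far smaller than the sequencing ones, mostly near one where measurable, with directions agreeing little better than chance. I would hold the primer order and change the selection. Require roughly one count per million in at least three libraries, which retains convincing on/off genes, then analyse the counts with something like DESeq2 and rank by shrunken fold change among genes passing a false discovery threshold. Order primers for those that are consistent across pools, even if there are fewer than twenty.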